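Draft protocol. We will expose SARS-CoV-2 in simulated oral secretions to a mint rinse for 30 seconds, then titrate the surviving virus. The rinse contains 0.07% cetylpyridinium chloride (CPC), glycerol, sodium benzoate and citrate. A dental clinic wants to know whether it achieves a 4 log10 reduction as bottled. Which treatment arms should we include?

Comments. The antiseptic is surrounded by supporting ingredients, and anything plentiful can hinder a reaction through weak interactions. The concentrated salt that preserves the protein PAI-1, for instance, also blunts copper's attack on it. Benzoate does weaken CPC, so this rinse could greatly understate its active's potency, and measuring that would require CPC alone with excipients added back.

That error arises only when the mixture's result is credited to one ingredient. The clinic is asking about the bottle, and any suppression belongs in its answer. The ordinary two arms suffice.

1. Run the rinse and an identically processed control.
2. Stop exposure at 30 seconds, with the usual recovery and cytotoxicity checks.
3. Report log10(control titer / treated titer) for this formulation.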